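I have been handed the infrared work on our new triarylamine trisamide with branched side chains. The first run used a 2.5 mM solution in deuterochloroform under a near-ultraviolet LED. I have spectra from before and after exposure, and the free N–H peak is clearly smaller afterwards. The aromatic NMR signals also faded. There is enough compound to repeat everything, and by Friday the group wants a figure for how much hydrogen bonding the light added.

My first instinct is to call the missing peak area bonded N–H. But light oxidises triarylamines in this solvent, and the radical cations deplete that peak too. Could I subtract their percentage? No, because they apparently form mixed-valence aggregates with neutral molecules, so a few percent can change the spectra of several times that many. Apparent bonding could climb by something like twenty points with little structural change. What I can deliver is a ceiling.

1. I will measure a fresh solution just before exposure and keep a portion dark, with the same age and thermal history. At this concentration it could assemble unprompted.

2. For each spectrum I will compute α = 1 − A/(cℓε), using the free N–H area near 3433 cm⁻¹, the total molecular concentration, the path length and the integrated molar absorptivity of the fully dissociated neutral compound.

3. I will collect spectra throughout exposure. Ordinary stacks belong near 3290 and 1655 cm⁻¹, whereas oxidised species give a very broad band near 3200 and a sharp one near 1566 cm⁻¹. That second pair looks temptingly like red-shifted amide bands, but I must not count it as bonding.

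4. I will overlay normalised curves for free N–H loss, 1566 cm⁻¹, 820 nm and radical content from EPR against TEMPO. If they move together, oxidation may account for the loss.

5. I will write, "Bonding was X% in the dark and at most Y% after exposure, a gain of at most Y − X points, with R% radicals." That allows for no gain at all.

6. I will claim assembly only if both stack bands outgrow the control and prompt small-angle scattering agrees. The faded NMR signals cannot settle it, since exchange with radicals also erases them.

The evidence behind these assignments is narrow, so I need to recheck positions and effect size for our compound. Scattering can miss small aggregates, so some real extra bonding may remain possible.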